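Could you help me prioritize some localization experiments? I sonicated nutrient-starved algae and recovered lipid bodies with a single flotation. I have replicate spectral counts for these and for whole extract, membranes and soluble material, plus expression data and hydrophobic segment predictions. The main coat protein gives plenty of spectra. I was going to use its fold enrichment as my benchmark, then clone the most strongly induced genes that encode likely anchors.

Build your list around abundance. After such a rough isolation, even the main coat protein may have a ratio near one against every control, which makes it useless as a benchmark. Provided it is abundant and staining reveals intact droplets, keep the preparation.

First, require two peptides and presence in all lipid body replicates. Divide counts by protein length, scale each sample to sum to one, and average the replicates. Compare with each control separately, noting absences.

Next, let any single qualification suffice: the highest tenth by abundance, more than tenfold enrichment over some control, exclusive detection, more than fivefold induction, or lipid-related homology. Drop evident contaminants and clone mainly the most abundant survivors. When abundances are close, favor enrichment across all controls, but save a few places for plentiful, unenriched proteins, especially coat-like ones.

Do not reorder by induction or anchors, because real residents may have neither. This advice rests on narrow experience, so let neutral lipid costaining judge your fusions, and budget for most to miss.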